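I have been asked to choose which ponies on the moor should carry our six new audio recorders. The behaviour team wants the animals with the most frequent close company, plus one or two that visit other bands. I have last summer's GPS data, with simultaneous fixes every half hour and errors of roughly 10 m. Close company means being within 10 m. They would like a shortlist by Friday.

Most people would fit a continuous-time movement model to each pony, predict every minute and rank the contact totals. That should help me find the visitors, but it could demote the most sociable ponies. Independent fits can nudge companions apart, and the offset persists from minute to minute. Even accepting any close minute in a half hour, constant companions may lose more contacts than they gain.

So I need two daily rates for every pair before ranking anyone. One counts raw fixes within 10 m. The other counts half hours with at least one predicted minute within 10 m. I will sort pairs into gained, lost, increased and decreased, within and between bands, and look at predicted separations wherever the fixes showed contact.

Then I will sum each pony's rates under both versions and repeat at 5 and 15 m. Predictions will guide my choice of visitors. If band-mates lose contacts, the team gets both rankings, and I will drop no pony on the fitted ranking alone. Without field observations, I cannot call either ranking true.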